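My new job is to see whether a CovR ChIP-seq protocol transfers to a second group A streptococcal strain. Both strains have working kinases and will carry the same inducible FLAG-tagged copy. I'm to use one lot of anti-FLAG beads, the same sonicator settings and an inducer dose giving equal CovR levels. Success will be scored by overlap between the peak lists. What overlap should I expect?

Unequal antibody recognition would be the obvious fear, but the tag and beads are identical.

What bothers me is using a switchable protein as a fixed standard. Each cell decides how much of it is switched on, so a perfect assay can return different answers from equal quantities.

CovR phosphorylation can be some fivefold apart in strains like these. The lower strain may miss promoter sites, while the higher may lack many non-promoter peaks. Overlap could be poor, and I'd blame a sound protocol. Experience elsewhere is mixed, so I can't forecast a figure without checking our strains.

Since equal CovR doesn't promise equal lists, I'll propose replicates of each strain at 50 and 200 ng/ml anhydrotetracycline, with Phos-tag gels of cold, unboiled extracts at both doses. I'll score overlap using sites that pass at either dose in each strain. Then, in place of counting peaks, I'll compare their individual enrichments, inside and outside promoters. Opposite shifts in those groups, with differing phosphorylation, would point towards biology before technique.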